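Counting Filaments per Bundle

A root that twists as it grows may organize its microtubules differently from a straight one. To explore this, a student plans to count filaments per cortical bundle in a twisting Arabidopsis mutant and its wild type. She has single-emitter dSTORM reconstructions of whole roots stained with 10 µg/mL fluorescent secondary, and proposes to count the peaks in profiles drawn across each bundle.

Peak counts require resolved filaments, which this staining may prevent. In whole roots, abundant dye creates out-of-focus glow and simultaneous blinks that merge neighbors. She should first restain, keeping the primary around 1 µg/mL while lowering the secondary toward 0.04-0.1 µg/mL. That range has not suited every laboratory, so she should check 0.02 and 0.4 µg/mL too, selecting the best precision that leaves filaments continuous in both genotypes. She can then count peaks, remembering that microtubules closer than roughly 70 nm may still register as one.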